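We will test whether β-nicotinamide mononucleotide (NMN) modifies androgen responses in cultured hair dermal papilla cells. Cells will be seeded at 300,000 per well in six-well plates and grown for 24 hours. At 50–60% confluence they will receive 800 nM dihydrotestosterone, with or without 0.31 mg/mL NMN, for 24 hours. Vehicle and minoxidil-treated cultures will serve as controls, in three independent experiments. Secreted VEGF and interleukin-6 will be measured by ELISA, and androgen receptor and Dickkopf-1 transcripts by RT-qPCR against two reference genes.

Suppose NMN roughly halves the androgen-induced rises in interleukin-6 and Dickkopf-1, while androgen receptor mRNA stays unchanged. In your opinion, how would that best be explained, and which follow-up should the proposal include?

The natural reading is that NMN dampens the response to dihydrotestosterone at some point beyond androgen receptor transcription. At roughly 0.9 mM, it could plausibly raise cellular NAD+ and support sirtuin activity, which can restrain both the receptor and NF-κB. Unchanged receptor mRNA fits this well, since receptor signalling is also governed by protein stability, nuclear entry and cofactors.

The reading would be undone if NMN simply left fewer or sicker cells, which would lower secreted interleukin-6. However, Dickkopf-1 is normalised to two reference genes, so cell loss alone would not halve its induction, and steady receptor mRNA argues against a general transcriptional collapse. A day at this concentration is also unlikely to be appreciably toxic. That explanation is too weak to displace the first.

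The most useful follow-up is an androgen-responsive luciferase reporter, tested with vehicle, dihydrotestosterone, NMN alone and the combination, with enzalutamide as a positive control for inhibition. Receptor protein should be measured alongside it in nuclear and cytoplasmic fractions. Reduced reporter induction would place the effect at the receptor, whereas preserved induction would point to gene-specific or parallel pathways such as NF-κB. Measuring NAD+ and knocking down SIRT1 would then test the proposed mediator.

The best explanation remains that NMN attenuates androgen-induced responses without lowering receptor transcript levels, with the exact step to be located by that follow-up.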